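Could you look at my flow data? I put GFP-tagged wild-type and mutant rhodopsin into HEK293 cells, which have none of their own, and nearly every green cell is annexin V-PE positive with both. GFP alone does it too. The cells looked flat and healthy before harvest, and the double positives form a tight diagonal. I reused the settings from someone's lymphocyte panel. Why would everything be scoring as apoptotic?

From your description, this is most likely GFP spilling into the PE detector. A tight diagonal suggests one signal being read twice, and GFP alone doing it means rhodopsin isn't the cause. Lymphocyte settings won't suit very bright GFP in HEK293 cells.

The quickest check is to run GFP-transfected cells without annexin. If the diagonal remains, it's spillover. Reset scatter and voltages so the brightest GFP cells are on scale, then recalculate compensation using unstained cells, GFP-only cells and untransfected cells stained with annexin V-PE (heat-kill half to provide positives). Use GFP itself, since FITC has a different spectrum. Your existing files may be salvageable with controls at the original voltages, provided nothing was saturated.

If the PE signal appears only with annexin, suspect harvest damage or, less likely given their appearance, transfection toxicity. Stained untransfected cells will also be positive if harvesting is responsible. Lift gently with Accutase, include the floaters and stain in calcium-containing binding buffer. If only transfected cultures are positive, reduce the DNA and reagent.

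For the next run, I'd switch to annexin V-APC with DAPI, which largely avoids the overlap. Gate on singlets, include a staurosporine control and compare wild type with mutant at matched GFP intensity, since heavy expression of even normal rhodopsin can stress cells.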